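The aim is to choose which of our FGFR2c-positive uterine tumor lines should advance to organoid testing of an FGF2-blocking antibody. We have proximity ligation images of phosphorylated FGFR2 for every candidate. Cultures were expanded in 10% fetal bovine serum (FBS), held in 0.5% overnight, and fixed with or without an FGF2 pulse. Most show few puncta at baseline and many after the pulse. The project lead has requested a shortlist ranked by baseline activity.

Every baseline value comes from cells that spent the night in 0.5% serum. That treatment can deplete the cells' own FGF2, the very target of the antibody, so ranking these images could discard the best candidates. The pulse offers no protection against this error, because it supplies the ligand that may have been lost. We will build the shortlist from new measurements.

1. **Repeat with full serum as the main arm.** Grow each line for about 48 hours to 60–70% confluence. Wash, then give fresh 10% FBS or 0.5% FBS for 16 hours.
2. **Define FGFR-dependent signal.** For the last 30 minutes in each arm, apply vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. Include 5 µg/mL heparan sulfate throughout.
3. **Measure receptor and ligand.** Fix for 30 minutes in 4% paraformaldehyde. Repeat the FGFR2/phospho-FGFR assay with single-antibody controls, and divide puncta by nuclei. Stain unstimulated wells from both arms for FGF2.
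4. **Rank provisionally.** Order FGF2-positive lines by vehicle signal minus inhibitor signal in 10% FBS. Keep lines whose ligand and signal fall together on starvation. Do not penalize a small pulse response when the baseline is high, since activation may be near maximal.
5. **Assess the serum's contribution.** Check that signal survives washing and a final 30 minutes in low serum.
6. **Confirm the target.** Compare neutralizing anti-FGF2 with matched IgG overnight in full serum, using a species the probes do not recognize. Start at 25 µg/mL and titrate. Knock down FGF2 to establish that the cells supply it, and advance the highest-ranked confirmed lines.

Support for this starvation effect comes from a single endometrial line, and findings in other cells are mixed. Check each candidate's paired staining, and let an earlier negative stand only where starvation preserved FGF2 expression.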